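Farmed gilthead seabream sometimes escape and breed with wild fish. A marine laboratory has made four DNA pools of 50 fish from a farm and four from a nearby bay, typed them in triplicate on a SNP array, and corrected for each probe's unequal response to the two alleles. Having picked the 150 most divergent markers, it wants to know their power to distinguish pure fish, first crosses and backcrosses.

For true frequencies p and q, write Fst as (p − q)²/H, where H = p(1 − q) + q(1 − p) is the between-population heterozygosity. The array infers frequencies from intensities, so the observed difference contains an error e. Even if e averages zero, the expected squared difference becomes (p − q)² + Var(e). Fst thus gains roughly Var(e)/H.

In addition, faint signals from rare shared alleles may be lost, with out-of-range readings clipped to 0 or 1. Markers then look more diagnostic than they are. A near-perfect r² can conceal both effects, and holdout pools carry both. Symmetric resampling only adds variance, so the adjustment must point toward the other population.

1. Genotype the members of some pools individually, preferably fish not used for probe calibration. Against one unchanged comparison population, compute Fst from both data types, across the genome and for the panel. The differences measure inflation. It may be around a tenth of Fst, but the evidence is narrow and degraded DNA may do worse, so rely on your own measurement.

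2. Turn pooled zeros into ε and ones into 1 − ε. Start at ε = 0.025, and refine it from the true frequencies of alleles the pools missed.

3. For each resulting f, sample Beta(kf, k(1 − f)), initially with k = 200. Retain the first value closer than f to the other population's frequency. Treat both farm and bay this way, since both were pooled.

4. Recompute panel Fst between the simulated parents, aiming for a reduction no smaller than the inflation. The beta variance is f(1 − f)/(k + 1), so a smaller k gives a larger shift. Then generate and classify the crosses.

5. Repeat with populations uninvolved in marker choice, because selecting extreme markers creates its own optimism.

This heuristic has been assessed only with simulated hybrids, and its frequencies should not be published as unbiased estimates.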